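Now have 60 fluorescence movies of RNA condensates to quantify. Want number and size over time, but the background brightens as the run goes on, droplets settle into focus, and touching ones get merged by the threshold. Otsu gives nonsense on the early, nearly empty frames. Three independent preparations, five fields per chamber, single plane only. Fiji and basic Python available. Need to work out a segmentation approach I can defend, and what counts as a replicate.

I'd threshold against background noise, using one fixed rule for every movie, and treat each preparation as the replicate, so n = 3. Otsu fails because it splits even an empty frame into two classes.

1. Flat-field correct, then subtract each frame's background with a rolling ball several times wider than the largest droplet. Blur by about one pixel.
2. Estimate noise per frame from the median absolute deviation of background pixels. Start the threshold five robust standard deviations above background, and check it on blanks.
3. Split touching droplets with a distance-transform watershed in scikit-image. If crowding defeats it, try StarDist.
4. Measure diameter at each droplet's half-maximum intensity, so brightness doesn't inflate size. Apply fixed sharpness and minimum size cutoffs, and exclude border objects from sizing.
5. Validate against about 20 hand-annotated frames spanning times and conditions, then freeze the settings. Show that conclusions survive shifting the threshold by 20%.
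6. Pool fields within chambers, average chambers within each preparation and condition, and plot all three curves. Test one summary per preparation, such as final median diameter, paired if conditions shared preparations.

Report counts as in-focus droplets per area, alongside median diameter and area fraction. A single plane can't separate settling from nucleation, so take short z-stacks next time if formation rate matters.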